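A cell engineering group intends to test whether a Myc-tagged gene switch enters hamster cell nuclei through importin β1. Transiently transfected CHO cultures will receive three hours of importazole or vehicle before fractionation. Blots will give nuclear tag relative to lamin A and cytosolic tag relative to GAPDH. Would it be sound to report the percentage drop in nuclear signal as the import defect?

Each band reflects both amount and location. Let T be total tagged protein and f its nuclear share. The nuclear signal is N = aTf and the cytosolic signal is C = bT(1 − f), where a and b are fixed recovery and detection factors.

Let treatment multiply T by k and change f to g. Then:

N_drug / N_vehicle = kg / f

C_drug / C_vehicle = k(1 − g) / (1 − f)

The proposed percentage therefore mixes abundance with location. In transiently transfected human cells, importazole can weaken both bands for unknown reasons, so k below one is a risk in hamster cells. Dividing the first equation by the second removes k:

R = [g / (1 − g)] / [f / (1 − f)]

Thus R falls below one when the nuclear share shrinks. However, compartment-specific loss does not cancel, and nuclear signal near background makes R unreliable.

Add a non-nuclear Myc-tagged control. Since findings vary among labs and k may differ between proteins, measure both totals in whole lysate. If the switch's total rises or diverges, normalize to that total and confirm by imaging. If both fall similarly, infer impaired import only with R below one across three independent experiments and no matching nuclear loss in the control.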